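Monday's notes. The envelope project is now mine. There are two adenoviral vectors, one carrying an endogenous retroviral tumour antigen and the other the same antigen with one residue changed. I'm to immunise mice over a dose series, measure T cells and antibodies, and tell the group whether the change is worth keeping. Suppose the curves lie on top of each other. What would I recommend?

I'd be tempted to drop it, but a variant that matches wild type across adenoviral doses in mice can still give stronger T cell and antibody responses as mRNA. So I need that comparison first.

I'll use about ten mice per construct, priming and boosting intramuscularly with 1.5 µg in lipid nanoparticles, 100 µL divided between the hind legs. I'll compare peptide-stimulated splenic T cells and ELISA titres between the two mRNA groups, expecting both to fall below adenovirus. My recommendation will be to hold on to the variant and order both mRNAs.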